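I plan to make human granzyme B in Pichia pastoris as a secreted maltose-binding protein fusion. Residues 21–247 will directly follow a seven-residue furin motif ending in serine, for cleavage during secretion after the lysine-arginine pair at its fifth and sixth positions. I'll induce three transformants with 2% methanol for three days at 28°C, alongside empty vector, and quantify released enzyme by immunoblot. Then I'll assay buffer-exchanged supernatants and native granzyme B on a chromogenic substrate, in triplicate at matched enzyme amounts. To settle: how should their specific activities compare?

Your design relies on something that holds for most fusion partners, which is that the released protein tolerates a leftover linker residue. Granzyme B lacks that tolerance. Like other chymotrypsin-family proteases, it becomes active when the free amino group of its first isoleucine, residue 21 here, tucks into a pocket and forms a salt bridge with the aspartate beside the catalytic serine. Its natural zymogen is held inactive by just two extra residues.

In Pichia, Kex2 will cut after your lysine-arginine pair at positions five and six. The serine at position seven therefore stays on the enzyme, giving Ser-Ile-Ile-Gly-Gly and blocking the essential amino group. Could the host trim it away? Most molecules would need precise trimming to approach native activity, and that is unlikely. Ste13 removes dipeptides ending in alanine or proline, so it will not do this job, and stray aminopeptidase activity would probably rescue only a trace.

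Your immunoblot will not reveal the problem, because an extra 87 Da is invisible on a glycosylated protein of this size. You could see efficient release and match amounts carefully while loading essentially inactive enzyme.

I expect the recombinant specific activity to be far below native, with all three transformants at or near the empty-vector background. Delete the serine so that lysine-arginine directly precedes Ile21, and check that cleavage remains efficient. Alternatively, place an enterokinase site immediately before Ile21 and activate after purification. Confirm the Ile-Ile-Gly-Gly terminus by N-terminal sequencing or mass spectrometry, after which roughly native activity is a reasonable expectation.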